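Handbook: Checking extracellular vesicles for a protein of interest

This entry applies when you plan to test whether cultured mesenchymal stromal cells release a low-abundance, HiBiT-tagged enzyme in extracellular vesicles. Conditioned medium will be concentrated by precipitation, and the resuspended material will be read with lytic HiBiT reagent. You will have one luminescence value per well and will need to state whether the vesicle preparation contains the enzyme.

Concentrated material from cultures can give lytic HiBiT signal without containing a tag. This is established for MMLV/VSV-G particles, where buffer and unconcentrated medium from untransfected cells fail to reveal it. Whether vesicle preparations do the same is an open question, so test yours.

1. Grow parallel cultures, ideally expressing the enzyme without HiBiT, and concentrate their medium identically. This control captures any background, whatever its source.
2. Make about three independent preparations of each kind, since you need to know how much the baseline varies.
3. Read equal volumes beside buffer, undiluted and at 10-fold and 100-fold dilutions. Include your working dilution, because the decision is made there.
4. Compare luminescence directly. Background is not known to track particle number, so rescaling it could mislead.
5. Proceed normally if the untagged reading is near buffer or negligible beside the tagged one.
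6. Otherwise, make the untagged replicates your baseline. Claim the enzyme only if its signal clearly exceeds their spread, and confirm it by immunoblot. Failing that, record it as not detected above untagged background.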